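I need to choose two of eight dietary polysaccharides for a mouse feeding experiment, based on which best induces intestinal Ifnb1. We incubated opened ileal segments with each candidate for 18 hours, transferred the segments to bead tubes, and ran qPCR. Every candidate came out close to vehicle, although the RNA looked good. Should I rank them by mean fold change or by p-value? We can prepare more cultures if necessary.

Neither ranking is reliable yet. Villi detach during an incubation that long, and your best candidate may have acted mainly in material that never reached the bead tubes. Repeat the screen before committing animals to feeding.

Give every candidate and vehicle comparable segments within each mouse, sorted by Peyer's patch status. Villi from segments with a patch can respond more, so uneven allocation could pick your winner for you.

At harvest, combine each well's medium with cold PBS rinses of its segment and the well, using wide-bore tips. Pellet the villi, initially trying 500 × g for five minutes at 4 °C, and lyse them promptly. Process the segment as its own sample to avoid diluting their signal.

Compute ΔCq as Ifnb1 minus reference, then subtract the matched vehicle ΔCq. Average across mice within each fraction and segment type, and favor candidates with consistently negative differences, which indicate induction.

Support for this approach is narrow, and candidates may act in different compartments, so examine both fractions. Verify that pellets contain villi and comparably intact RNA. If everything remains flat, try earlier harvests and check your preparations' activity.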